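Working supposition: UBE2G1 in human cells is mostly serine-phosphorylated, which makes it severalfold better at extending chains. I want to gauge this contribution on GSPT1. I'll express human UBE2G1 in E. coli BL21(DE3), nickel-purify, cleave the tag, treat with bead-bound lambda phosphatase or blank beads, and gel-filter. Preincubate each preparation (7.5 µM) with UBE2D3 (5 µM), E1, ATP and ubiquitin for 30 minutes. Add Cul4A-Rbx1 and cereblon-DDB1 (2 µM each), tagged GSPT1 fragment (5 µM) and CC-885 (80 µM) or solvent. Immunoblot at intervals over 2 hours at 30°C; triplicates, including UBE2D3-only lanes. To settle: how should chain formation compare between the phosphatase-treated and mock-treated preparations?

I start with what a phosphatase comparison relies on: the protein must carry phosphate before treatment. The approach suits material from eukaryotic cells, or protein already exposed to its kinase. This UBE2G1 comes from BL21(DE3), which lacks the human kinases, and an E2 does not phosphorylate itself. E. coli has a few serine/threonine kinases, but they would have to modify the right site on a substantial fraction of an overexpressed foreign protein, which is very unlikely. The ATP preincubation will not help either, because it charges the E2 with ubiquitin and no kinase is present.

Could bacterial expression also leave the enzyme misfolded? Small E2s generally fold and work well from E. coli, and gel filtration removes aggregates. The UBE2D3-only lanes will show whether UBE2G1 adds extension activity, so I am not much worried about folding. Those lanes say nothing about its phosphorylation, though. Both preparations could look perfectly healthy while being the same unphosphorylated protein.

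I therefore expect the phosphatase-treated and mock-treated preparations to give essentially identical chain formation. With CC-885, both should extend the ubiquitin placed on GSPT1 by UBE2D3 into longer, mainly K48-linked chains at the basal rate, with little modification in the solvent lanes. That match would be expected even if the supposition is entirely correct, so it cannot gauge the contribution of phosphorylation. Any small difference would point first to unequal recovery or handling.

To measure the contribution, I would purify UBE2G1 from human cells with phosphatase inhibitors, removing them before treatment, or install phosphate using the relevant kinase or genetically encoded phosphoserine if the site is known. I would confirm occupancy and its removal by intact mass or Phos-tag gel, then compare matched amounts at early times and lower UBE2G1 concentrations, since 7.5 µM could saturate the reaction and hide a severalfold advantage.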